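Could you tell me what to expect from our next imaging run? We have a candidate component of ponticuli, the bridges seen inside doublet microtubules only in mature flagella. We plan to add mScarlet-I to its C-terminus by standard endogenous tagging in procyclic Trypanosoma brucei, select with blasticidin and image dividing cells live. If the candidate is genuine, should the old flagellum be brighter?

Your prediction concerns the natural protein, but you will be watching an engineered one. Engineering can loosen whatever holds a component back without changing its destination. Your construct replaces the 3′ untranslated region (UTR) and might disturb binding partners, so a genuine candidate could light both flagella equally, and you might discard it.

For two known ponticulus proteins, C-terminal tagging disrupts the preference for the old flagellum although they remain axonemal. Neither explanation has been tested, and yours may behave differently, but equal brightness would tell you only about that fusion. Make a separate N-terminal mScarlet-I line retaining the native 3′ UTR, and compare new-to-old intensity per unit length in both. That line is more likely to show the bias you expect. If they disagree, stain wild-type cells with an antibody before judging the candidate.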